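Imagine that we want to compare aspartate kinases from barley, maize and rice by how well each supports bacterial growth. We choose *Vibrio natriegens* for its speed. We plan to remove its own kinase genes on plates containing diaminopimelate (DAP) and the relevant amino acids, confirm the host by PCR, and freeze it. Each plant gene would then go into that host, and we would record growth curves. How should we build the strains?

Look at the tube we intend to freeze. Those cells would need outside DAP to build their walls. But in *V. natriegens*, deleting the last active aspartate kinase yields no mutants on DAP, even with lysine, threonine, methionine and ectoine added. Allelic exchange and NT-CRISPR both come up empty. The evidence is modest and comes from a single background. Perhaps DAP cannot get in, or perhaps it does and the mutants grow too feebly to recover. We don't know.

So begin by working out which deletion is the last. There are four confirmed kinases: LysC1, LysC2, ThrA and MetL. You will see LysC3 in the annotation, but it is no backup.

Next, make a triple mutant, say one that keeps lysC2. It needs no DAP, so don't take its health as evidence that feeding works. If you keep only lysC1 instead, be aware that the strain won't grow on mineral medium when lysine is added to threonine and methionine.

Now comes the step that matters. Divide the triple mutant. Give one portion a plasmid expressing an active kinase, with no guide target or homology arms in that copy. Give the other the empty vector, along with DAP, lysine, threonine and methionine. Attempt the last deletion in both, side by side.

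If you deliver DNA from a DAP-requiring donor, it will grow on those plates and can impersonate a mutant. A kanamycin-resistance helper plasmid in the recipient and 250 µg/mL kanamycin will exclude a sensitive donor. Then identify real chromosomal deletions by diagnostic PCR.

Do the fed cells give DAP-dependent mutants? Then freeze your universal host. Do only complemented cells give mutants? Continue with those, remembering that you haven't proved anything about import. Does neither? Check the editing and the kinase's expression.

Complementing first is conventional for essential genes, although success here has yet to be shown. Unless feeding works, we will try installing each plant gene before removing the final native one.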